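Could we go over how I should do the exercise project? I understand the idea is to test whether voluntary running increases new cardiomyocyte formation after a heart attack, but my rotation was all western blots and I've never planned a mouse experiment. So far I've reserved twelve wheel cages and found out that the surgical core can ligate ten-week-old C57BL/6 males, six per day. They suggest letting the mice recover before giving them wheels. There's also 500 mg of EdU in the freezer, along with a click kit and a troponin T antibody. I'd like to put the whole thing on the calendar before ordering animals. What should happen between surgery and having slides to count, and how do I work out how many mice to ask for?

I would allow one week of recovery, then four weeks of running with EdU, and harvest on day 35. Compare infarcted runners with infarcted mice housed singly with locked wheels.

1. Before ordering, confirm approval for surgery, single housing and EdU. Buy PCM1 antibody and WGA, because troponin alone cannot reliably identify myocyte nuclei.
2. Have mice arrive at nine weeks old, then ligate six daily a week later. Provide analgesia and check twice daily through day 7, when rupture risk subsides.
3. On day 6 or 7, use echocardiography to exclude failed infarcts, then randomize within each surgery day, balancing ejection fraction.
4. From day 7, record running distance and inject both groups with EdU at 25 mg/kg intraperitoneally on alternate days. Skipping the first week should lose little, because myocyte DNA synthesis tends to peak around days 12 to 15. Arrange weekend cover so those doses aren't missed, and keep the full four weeks, since your strain or running could shift the peak. Minipumps give continuous labeling but require another procedure.
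5. On day 35, arrest hearts in KCl, fix overnight in 4% paraformaldehyde, sink in 30% sucrose and freeze. Collect duodenum to confirm delivery.
6. Allow two weeks to cut 10 µm sections at five levels, run the click reaction and stain. Positives will be rare, so count several thousand myocyte nuclei per heart blind, separating infarct, border and remote zones.

For numbers, choose the smallest effect worth detecting and estimate the standard deviation between mice. At 80% power and 5% significance, each group needs roughly 16 times the variance divided by the squared difference, plus one. For illustration, detecting 0.2% versus 0.4% with a standard deviation of 0.15 percentage points takes ten per group. Allowing 30% for deaths and failed infarcts, order 30, which means five surgery days. Your twelve cages cover the runners, so arrange locked wheels for the controls.

Fourteen doses for a 25 g mouse use about 9 mg of EdU, so 500 mg is ample. Practice staining on a spare heart first. EdU also labels myocytes becoming polyploid or binucleate, so claiming new cells needs ploidy and nucleation measurements, best made on dissociated cells from a few additional hearts.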